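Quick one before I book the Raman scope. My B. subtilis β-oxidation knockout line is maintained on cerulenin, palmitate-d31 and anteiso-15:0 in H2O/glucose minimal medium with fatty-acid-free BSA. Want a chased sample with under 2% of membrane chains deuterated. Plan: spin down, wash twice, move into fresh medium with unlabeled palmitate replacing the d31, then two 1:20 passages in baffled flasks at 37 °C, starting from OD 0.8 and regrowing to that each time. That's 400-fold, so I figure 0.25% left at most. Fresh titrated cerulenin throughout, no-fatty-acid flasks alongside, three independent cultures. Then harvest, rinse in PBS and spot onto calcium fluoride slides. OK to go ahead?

Let's follow the deuterium, since the Raman band near 2100 wavenumbers will report carbon–deuterium bonds wherever they sit. Two 1:20 passages, each regrown to the same OD, give roughly 400-fold new biomass. Even if every starting chain were labeled and retained, we would end at roughly 0.25%, and the unlabeled anteiso chains make the true starting fraction lower. That leaves about an eightfold margin.

Could a hidden supply use up that margin? Palmitate-d31 can travel on BSA or cell surfaces, but two washes remove most of it, and the remainder is diluted through the passages too. We would need carryover of roughly seven times the inoculum's entire membrane chain content, which is implausible for washed cells fed BSA-bound fatty acid. Recycling from old or lysed cells adds nothing, because our calculation already assumes that no label is lost. The β-oxidation knockout also limits transfer of deuterium into other molecules.

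Next, could OD rise without new membrane being made? Precipitated fatty acid scatters light, but BSA limits precipitation, and haze would have to account for most of the apparent growth to defeat our margin. Dormant cells could keep their label, but they too are diluted 400-fold, so an occasional bright cell would barely affect the population average.

Cerulenin decay or resistance would restore fatty acid synthesis, but chains made from ordinary glucose and water are unlabeled and would still dilute the d31. Fresh drug and the no-fatty-acid flasks cover that escape anyway. Keeping anteiso-15:0 in the medium supports membrane fluidity, and any stall would show as failure to regrow. Finally, PBS, calcium fluoride and residual BSA have no appreciable band in the carbon–deuterium region.

Go ahead as planned and book the scope. I am confident that the risk of exceeding 2% deuterated chains is low once the cultures have completed both regrowths.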